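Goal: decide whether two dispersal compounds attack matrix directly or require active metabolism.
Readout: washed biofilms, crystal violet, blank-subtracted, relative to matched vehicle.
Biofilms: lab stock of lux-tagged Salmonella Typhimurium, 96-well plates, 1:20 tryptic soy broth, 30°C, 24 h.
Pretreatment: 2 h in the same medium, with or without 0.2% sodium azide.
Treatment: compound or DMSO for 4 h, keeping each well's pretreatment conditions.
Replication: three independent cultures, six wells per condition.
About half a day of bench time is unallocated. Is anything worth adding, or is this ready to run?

Azide inhibits respiratory oxidases, but respiration is only one of the ways Salmonella obtains energy. It can also ferment, and its terminal oxidases differ in sensitivity, with cytochrome bd relatively resistant. Cells deep in a biofilm may already rely on these routes. Diluted tryptic soy broth supplies little glucose, but fresh medium at pretreatment would replenish it. Azide could therefore stop growth while leaving enough energy for active dispersal, and a compound that still worked would be wrongly classed as attacking the matrix.

Other concerns are already covered. Matched vehicles account for DMSO and for biomass lost to azide alone, while keeping azide present prevents recovery during treatment. Laboratory stocks vary in how much curli and cellulose they make, but a poor biofilm would be evident from vehicle staining close to the blank. Three independent cultures are reasonable for detecting a large effect. Incomplete metabolic arrest is the failure that would remain invisible, because crystal violet stains active cells, inactive cells and matrix alike.

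The lux tag looks like a convenient test, but light output is not interchangeable with energy status. Luciferase competes with respiration for oxygen and reducing power, so a respiratory inhibitor can alter the signal in ways that do not track ATP. A direct measurement would be easier to interpret and fits within the available bench time.

Use the half day to measure ATP in extracts of washed sister biofilms, with and without azide, at two and six hours, which span the treatment window. Include heat-killed biofilms to define the floor. If azide holds ATP near that floor at both times, run the experiment as written and take persistent dispersal as support for a direct action on the matrix. If substantial ATP remains, replace the azide step with carbon-free buffer containing an uncoupler such as CCCP, with its own matched vehicle, and confirm depletion in the same way before classifying either compound.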